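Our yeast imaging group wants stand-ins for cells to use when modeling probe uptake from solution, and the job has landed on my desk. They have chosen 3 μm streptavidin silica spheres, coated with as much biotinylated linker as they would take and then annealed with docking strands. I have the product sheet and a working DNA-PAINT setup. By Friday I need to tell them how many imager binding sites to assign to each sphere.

Most people would convert the listed capacity into sites, but this coating procedure can leave imagers a thousandfold fewer. That is known for only one product, so I will measure ours. I will record entire spheres with HILO and astigmatism, setting imager concentration and duration so that n = k_on × c × t is about one. After merging consecutive localizations into events, I will simulate different site numbers and select the one matching each sphere's total, which should be near events/n. The group gets those counts together with the origami on-rate I assumed, which their model must also use.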